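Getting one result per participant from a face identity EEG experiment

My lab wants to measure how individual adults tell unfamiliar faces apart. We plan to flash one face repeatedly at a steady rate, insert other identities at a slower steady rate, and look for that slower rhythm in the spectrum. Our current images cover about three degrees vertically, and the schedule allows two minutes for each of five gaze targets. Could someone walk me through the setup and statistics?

Your most valuable change is to more than double the image height. Three degrees looks attractive because every feature falls near the fovea, but the identity response drops steeply and gaze effects do not demonstrably vanish. Expect only about 15% of adults to be significant at all five targets.

1. Set the faces to at least 6.7°. Detection stops improving much there, and amplitude levels off by about 8.5°.
2. Forecast your yield. If one condition succeeds with probability p, then p^k conservatively estimates the share succeeding in all k. Use roughly 0.6 for your present images and 0.85–0.9 for the enlarged ones. With five targets, that means under a tenth versus about half.
3. Place the targets on the two eyes, just below the nasion, on the nose and on the mouth. If you must cut down to one, keep the target below the nasion and allow for about one miss per seven people. That choice has only modest support, so compare targets in your own pilot.
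4. Verify a peak at the image rate. It demonstrates visual synchronization, but appears even with undersized faces.
5. Pick the identity harmonics from the group spectrum, skipping multiples of the image rate. Sum the segments centered on them for each participant and target, pooling occipitotemporal channels.
6. Calculate z = (center bin amplitude − noise mean)/noise SD. Take the noise from about 20 nearby bins, excluding the immediate neighbors and the two most extreme values. Count z > 1.64 as detection.
7. Compare targets only at a size where most participants pass all of them. A preferred target is one whose noise-subtracted amplitude tops that participant's median by 2.5 scaled median absolute deviations.
8. Repeat recordings to confirm preferences, and try other targets before declaring anyone a poor discriminator. Noise near the threshold readily creates patchy results.

These expectations are approximate and apply to young adults. Other populations or images may behave differently, and longer recordings should help.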